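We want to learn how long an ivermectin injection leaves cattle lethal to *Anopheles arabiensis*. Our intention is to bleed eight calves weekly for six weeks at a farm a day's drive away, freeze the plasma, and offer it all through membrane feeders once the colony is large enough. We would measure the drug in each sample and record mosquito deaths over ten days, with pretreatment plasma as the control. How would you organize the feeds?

Settle the meal first, because plasma may misrepresent what a calf's blood would do. Near the LC50, human plasma spiked with ivermectin kills fewer *An. dirus* than whole blood does, but more *An. minimus*. Feeding and drug-free survival stay similar, so pretreatment controls would miss such an error. Whether this extends to treated cattle or your species is unsettled, and you cannot borrow a correction from either mosquito.

Start with fresh whole blood if you can arrange it. Avoid freezing whole blood, which both of those species largely refuse. If storage is unavoidable, proceed as follows.

1. Freeze the plasma at collection.
2. As a first candidate, still unproven, mix 65 parts plasma with 35 parts fresh, compatible red cells, for a hematocrit of 0.35.
3. Calculate the meal concentration as plasma concentration × (1 − hematocrit). Plasma at 20 nM gives a 13 nM meal.
4. Divide one *An. arabiensis* cohort between this mixture and fresh blood at the same final concentration near the LC50. Include drug-free controls, and score ten-day mortality in three replicates.

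Use the stored series only once that calibration is in hand, and feed fresh blood until then.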